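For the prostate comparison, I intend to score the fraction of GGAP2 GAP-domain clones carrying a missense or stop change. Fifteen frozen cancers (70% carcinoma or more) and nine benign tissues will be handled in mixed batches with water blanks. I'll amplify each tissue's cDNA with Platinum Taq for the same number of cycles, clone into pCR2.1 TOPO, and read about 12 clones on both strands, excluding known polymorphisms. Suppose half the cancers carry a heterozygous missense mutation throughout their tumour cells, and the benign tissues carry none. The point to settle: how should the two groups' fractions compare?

A heterozygous mutation in a sample that is 70% tumour should appear in roughly 35% of clones, or about 4 of 12, assuming similar expression per cell. Averaged over all cancers, that is about 17–18%.

Could starting from RNA distort this? Reverse transcriptase errors, at roughly one per 10,000 bases or fewer, would affect a few percent of clones at most, and Taq will add more. Both groups get the same enzymes and cycles in mixed batches, so this background is shared. Unequal allele expression could shift the 35%, but a missense change does not trigger nonsense-mediated decay, and erasing the difference would take near silencing of the mutant allele across tumours.

The cancers should therefore show the higher fraction, by roughly 15 percentage points, over a benign background that will not be zero. If that background were 15%, the cancers would average about 30%. Carriers should approach 45%, with the same substitution recurring in several clones, while the other cancers resemble benign tissue with scattered single changes.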